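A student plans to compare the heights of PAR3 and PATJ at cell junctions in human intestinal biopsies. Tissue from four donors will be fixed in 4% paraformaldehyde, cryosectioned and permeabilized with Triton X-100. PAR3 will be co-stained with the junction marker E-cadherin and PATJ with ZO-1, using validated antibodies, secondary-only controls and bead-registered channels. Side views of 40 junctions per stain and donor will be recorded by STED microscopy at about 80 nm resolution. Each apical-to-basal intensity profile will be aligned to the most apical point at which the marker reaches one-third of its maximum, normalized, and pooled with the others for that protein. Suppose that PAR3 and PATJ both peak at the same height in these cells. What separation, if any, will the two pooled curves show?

Let's draw one junction with the lumen at the top and ask what our height axis measures. Each curve reports fluorescence relative to the point where its own marker first reaches one-third of maximum. For PATJ, zero is the apical edge of ZO-1, at the tight junction. For PAR3, zero is the apical edge of E-cadherin, which begins at the adherens junction below and continues down the lateral membrane. We have two rulers with different starting points.

Would that difference be small enough to ignore? It would need to be within a few tens of nanometres, because pooling 160 profiles can locate a peak more precisely than the 80 nm resolution. Intestinal tight junctions are a few hundred nanometres deep, so we should expect the two edges to lie roughly 100 to 300 nm apart. Blur shifts both thresholds apically and largely cancels. Oblique sections and some overlap between the markers could shrink the gap, but are unlikely to erase it. Bead registration corrects optical offsets and leaves this anatomical one intact.

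Now we draw PAR3 and PATJ with no real separation, both, say, 50 nm below the ZO-1 edge, and put the E-cadherin edge 200 nm below that same edge. PATJ plots 50 nm basal to its zero, while PAR3 plots 150 nm apical to its zero. Overlaying the zeros gives us two convincing layers, and the shift recurs in every donor.

So we should expect the PAR3 curve to peak apical to PATJ by the distance between the marker edges, roughly 100 to 300 nm, even though the proteins sit at the same height. To compare them properly, we should reference both to ZO-1, co-stain them directly, or measure the ZO-1 to E-cadherin offset with the same threshold rule and correct for it.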